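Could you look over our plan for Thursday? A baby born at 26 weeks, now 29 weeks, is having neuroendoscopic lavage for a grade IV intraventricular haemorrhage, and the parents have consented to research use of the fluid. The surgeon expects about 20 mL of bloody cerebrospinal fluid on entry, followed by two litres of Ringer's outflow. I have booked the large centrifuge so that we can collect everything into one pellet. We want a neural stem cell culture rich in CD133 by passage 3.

Build the culture from those first 20 mL alone. Spinning down everything sounds thrifty, but lavage tends to give cultures with less than half the CD133-positive fraction, even after three passages in stem cell medium. Pooling would probably cost you purity.

1. Have the surgeon draw the fluid into a 50 mL syringe on the outflow channel, with minimal suction, before any Ringer's enters. Cap it and label it as the first draw.
2. Promptly centrifuge it at 370 × g for 10 minutes. The red cells can stay.
3. Resuspend in DMEM/F12 with N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL each of EGF and FGF2, and 10 ng/mL LIF.
4. Plate on Matrigel, change the medium at 24–48 hours, and seed later passages at 12,000 cells/cm².
5. Run flow cytometry at passage 3. Expect roughly 60% CD133-positive cells, with wide donor variation, and no CD45.

The evidence is limited, so grow some outflow separately as a backup and compare the two at the same passage.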